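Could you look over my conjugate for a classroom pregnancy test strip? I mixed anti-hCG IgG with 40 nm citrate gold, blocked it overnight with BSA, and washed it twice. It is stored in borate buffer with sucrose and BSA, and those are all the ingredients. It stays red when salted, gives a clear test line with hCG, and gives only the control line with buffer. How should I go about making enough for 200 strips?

Scale up the recipe you have. Adsorbed antibody is at risk when gold spends a night in excess PEG-thiol and is then washed, which can leave none detectable even if it was added first and sparingly. Reports vary, so such batches need a protein assay, and a sulfur-ended PEG linker is the remedy, keeping around half. Your blocker is BSA and you add no thiol reagent, so ordinary adsorption is appropriate. Hold the pH, antibody-to-gold ratio and timing constant, then check the larger batch with positive and negative samples before loading the pads.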